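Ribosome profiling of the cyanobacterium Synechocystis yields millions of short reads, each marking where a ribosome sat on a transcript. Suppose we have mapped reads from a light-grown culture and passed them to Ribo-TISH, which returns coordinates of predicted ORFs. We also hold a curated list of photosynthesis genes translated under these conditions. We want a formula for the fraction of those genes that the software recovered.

Ribo-TISH relies on three-nucleotide periodicity, which is weak in bacterial footprints. Perhaps partly for that reason, it mostly reports short pieces inside genes. Any in-frame piece ends at its gene's stop, so matching stops cannot establish recovery.

Length must therefore enter the formula. For gene length G, prediction length P and same-strand overlap O, requiring O/G ≥ 0.7 excludes pieces, and requiring O/P ≥ 0.7 excludes overlong calls. Sensitivity is the fraction of listed genes with one prediction satisfying both.

Because 0.7 is only a convention, recalculate at 0.01 and 0.9. A steep decline points to truncation.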